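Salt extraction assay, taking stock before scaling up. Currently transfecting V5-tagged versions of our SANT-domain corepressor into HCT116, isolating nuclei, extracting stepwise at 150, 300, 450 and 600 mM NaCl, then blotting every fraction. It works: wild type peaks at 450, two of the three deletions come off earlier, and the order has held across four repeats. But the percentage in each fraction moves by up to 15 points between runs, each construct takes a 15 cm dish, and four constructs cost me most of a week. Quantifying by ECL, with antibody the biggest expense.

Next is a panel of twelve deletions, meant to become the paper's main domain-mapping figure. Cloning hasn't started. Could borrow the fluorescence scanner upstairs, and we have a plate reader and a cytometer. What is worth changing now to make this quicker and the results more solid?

Add HiBiT beside V5 before cloning, and read fractions by luminescence on the plate reader. That replaces most blots, gives a wide linear range, and should need only one six-well well per construct.

Split the nuclei into parallel extractions at 150, 300, 375, 450 and 600 mM so that losses don't accumulate. Read supernatant and solubilised pellet, diluted to matching salt and detergent because both affect the luciferase. Report the salt concentration giving half release across three independent transfections, always including wild type.

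Pilot wild type and both shifted deletions first, tagged at each end in turn. A tag can spare wild type yet obstruct a contact that a deletion relies on, exaggerating its shift. If the ends disagree, use whichever matches untagged versions. Blot each construct once, since tagged fragments also glow.

If your reader lacks luminescence, use GFP fusions and measure retention in extracted nuclei by cytometry, checking that the bulkier tag preserves your ranking. Borrow the scanner for one representative blot.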